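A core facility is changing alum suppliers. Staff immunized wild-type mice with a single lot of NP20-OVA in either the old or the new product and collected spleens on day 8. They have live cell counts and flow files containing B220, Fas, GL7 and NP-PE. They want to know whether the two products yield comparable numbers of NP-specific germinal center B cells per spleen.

Let N and O be the numbers of NP and OVA binders. Dense haptenation makes O tiny relative to N, so N/(N + O) approaches one and can barely rise. Questions about dominance therefore need lighter conjugates and both stains.

Here the endpoint is N itself, which can double or halve while that share stays near one. NP20-OVA is suitable. Calculate N as live splenocytes × germinal center fraction of live cells × NP-binding fraction of that gate, and report the fold difference between products with its confidence interval.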